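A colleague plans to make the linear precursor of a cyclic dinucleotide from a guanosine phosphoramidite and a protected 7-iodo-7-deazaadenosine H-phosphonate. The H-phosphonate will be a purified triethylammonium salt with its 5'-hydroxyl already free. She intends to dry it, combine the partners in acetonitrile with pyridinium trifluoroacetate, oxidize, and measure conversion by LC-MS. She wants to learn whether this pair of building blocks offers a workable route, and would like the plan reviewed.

A run done this way would make a workable pair of building blocks look like a dead end. This salt dissolves poorly in acetonitrile and couples poorly with guanosine phosphoramidite. Adding more pyridinium trifluoroacetate or changing to ethylthiotetrazole does not rescue it, so the obvious repeats would only consume more material.

What the plan lacks is the dichloroacetic acid/pyridine treatment normally used to remove a dimethoxytrityl (DMT) group. Although her compound has no DMT group, it dissolves better after that treatment and gives usable coupling with no added activator. The gain probably comes from the improved solubility, with residual pyridinium dichloroacetate activating the amidite. Because the treatment might instead be neutralizing base and removing water left from purification, she should not rely on a co-solvent as a substitute.

Nor can she count the acid used in the original detritylation. Once the product has been purified in triethylammonium bicarbonate, it needs treating again, and the dried residue must go directly into the coupling.

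She should replace her plan with the following, reckoning all amounts against the H-phosphonate.

1. Dissolve the salt in 12 mL of dichloromethane per mmol.
2. Add 10 equivalents of water, followed by about 9 equivalents of dichloroacetic acid as a 6% solution in dichloromethane, and stir for 10 minutes.
3. Quench with about 18 equivalents of pyridine and evaporate. Co-evaporate three times with anhydrous acetonitrile, since remaining water would consume the amidite.
4. Without washing the residue, take it up in anhydrous acetonitrile at about 0.4 M and see that it dissolves.
5. Add 1.3 equivalents of phosphoramidite in enough anhydrous acetonitrile to bring the H-phosphonate to about 0.1 M. Stir for 10 minutes at room temperature, leaving out the activator.
6. Oxidize for 30 minutes with 3 equivalents of tert-butyl hydroperoxide, then take the LC-MS sample and judge the route from that.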